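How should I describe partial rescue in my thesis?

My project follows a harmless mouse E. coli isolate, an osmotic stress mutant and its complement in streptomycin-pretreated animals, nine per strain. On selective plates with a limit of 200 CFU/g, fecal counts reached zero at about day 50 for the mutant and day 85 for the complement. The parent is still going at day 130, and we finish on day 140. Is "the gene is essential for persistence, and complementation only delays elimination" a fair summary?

Accepted answer: So far you can say that the mutation shortens detectable shedding and that complementation partly restores it. To discuss elimination, you need to plate the gut itself.

Bacteria can go unseen in feces for a couple of months or more while surviving in intestinal contents, sometimes one to two logs above the fecal limit. A complement that has vanished from pellets can even look like the parent internally. Both halves of your sentence could thus be wrong.

Use day 140 to find out:

1. Bring all 27 mice to that endpoint, however long they have been negative. This matters most. Get a final pellet just before each necropsy.
2. Recover proximal small intestinal, ileal, cecal and colonic contents separately with clean instruments. A mutant may hold on in one region while failing in another.
3. Weigh, homogenize, serially dilute and spread each sample on the plates you use for feces.
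4. Multiply colonies by dilution factor and suspension volume, then divide by the product of plated volume and sample mass to get CFU/g. One colony in that formula gives the sample's limit. Don't reuse 200 CFU/g, because scant contents raise it.
5. Within each region, give the loads and the number positive out of nine, and run Kruskal–Wallis with Dunn's comparisons.
6. Check pellets against segments mouse by mouse, verifying the strain wherever they disagree. If you select on a plasmid, test for its loss using a chromosomal marker.
7. Discuss complementation of shedding time, load and location individually. A large P value does not establish that two strains are equivalent.

Verified growth from a fecal-negative mouse is "carriage without detectable shedding." No growth is "undetected at these sites and limits."

The evidence behind this advice is thin, and intermittent shedding and local reservoirs are only possible explanations. Your dissections will show whether, where and how often it happens with your isolate.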